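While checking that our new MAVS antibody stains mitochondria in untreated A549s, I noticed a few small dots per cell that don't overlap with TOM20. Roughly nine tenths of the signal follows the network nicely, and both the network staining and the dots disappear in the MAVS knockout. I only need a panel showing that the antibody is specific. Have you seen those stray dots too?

A few dots like that are expected, and they are probably peroxisomes, where a small pool of MAVS is well documented. Some could also be mitochondria-derived vesicles lacking TOM20. Since both the dots and the network disappear in the knockout, your antibody looks specific and you have what you need.

For the panel, show wild-type and knockout cells with MAVS, TOM20 and merged channels, using identical acquisition and display settings. Include DAPI and a scale bar, and leave the dots in, noting in the legend that the minor TOM20-negative puncta are also lost in the knockout. You'd only need a PEX14 or PMP70 co-stain if you wanted to call them peroxisomal.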